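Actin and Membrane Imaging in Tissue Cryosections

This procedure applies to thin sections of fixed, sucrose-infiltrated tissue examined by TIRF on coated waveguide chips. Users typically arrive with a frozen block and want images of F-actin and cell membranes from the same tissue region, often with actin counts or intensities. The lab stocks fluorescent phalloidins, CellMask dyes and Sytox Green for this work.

1. Assign phalloidin and CellMask to adjacent sections on different chips, with no shared solutions. Combining them deposits bright spots that mimic actin, whether the conjugate is Atto647N or Atto565.
2. Rinse in PBS at 37 °C for three rounds of 10 minutes, because leftover sucrose-methylcellulose hides binding sites.
3. Label for 15 minutes at room temperature with either phalloidin (about 1:100) or CellMask (1:2,000) in PBS. Two 5-minute washes remove free dye.
4. Counterstain both chips for 10 minutes with 1:500 Sytox Green, wash twice and mount. Nuclei let you match regions, although different sections cannot show fine colocalization.
5. Bleach the membrane chip through its waveguide until off-tissue brightness is steady, then record. This reduces background from dye bound to the chip.
6. Inspect the empty waveguide next to the actin section. It should be clear, and spots that appear without CellMask need another explanation.

The evidence behind step 1 is thin. You can test it by imaging singly stained and co-stained sections with the same settings.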